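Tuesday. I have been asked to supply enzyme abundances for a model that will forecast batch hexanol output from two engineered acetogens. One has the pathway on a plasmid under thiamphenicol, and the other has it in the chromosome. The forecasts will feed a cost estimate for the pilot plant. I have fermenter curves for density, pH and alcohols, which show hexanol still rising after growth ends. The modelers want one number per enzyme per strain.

Whatever number I hand over will be applied to the whole batch. Log-phase samples would give me tidy replicates, but the strains could match then and be far apart while hexanol is still forming. Thiamphenicol selects for resistance and does not guarantee pathway expression. I am tempted to treat late drift as a nuisance, yet it may be the very difference the forecast needs.

So my priority is triplicate harvests as each strain reaches its own plateau, before density declines, with gas flowing. I will match pH control and, if resistance permits, antibiotic exposure. I will report nanograms of enzyme per microgram of soluble protein against peptide standards, with operon totals.

I should also request early exponential samples, since one late value cannot separate fading from steady weakness. Late divided by early gives retention. If that is well below one, I will check for plasmid loss or deletions and warn the modelers against assuming constant abundance.

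Support for this timing is slim, so the forecasts must be checked against measured titers before anyone costs a plant.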